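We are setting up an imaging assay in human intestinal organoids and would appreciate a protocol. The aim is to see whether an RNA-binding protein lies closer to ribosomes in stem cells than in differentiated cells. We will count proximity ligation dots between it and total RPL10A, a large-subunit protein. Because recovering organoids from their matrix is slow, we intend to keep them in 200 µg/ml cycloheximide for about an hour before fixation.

The hour in cycloheximide is the part to settle before you compare cell types. In HeLa cells, that exposure sharply reduces proximity signal between one overexpressed, GFP-tagged RNA-binding protein and phospho-rpS6. Emetine also lowers that protein's signal. It is unknown whether this extends to organoids or to a marker that doesn't depend on phosphorylation, so you cannot assume RPL10A is exempt. A loss could hide an association or distort your comparison.

1. Prepare drug-free organoids as the reference, with a background control such as omission of each primary antibody in turn.
2. If you need ribosomes stabilized, prepare a parallel batch with 100 µg/ml cycloheximide for 15 minutes before fixation. This keeps the HeLa signal intact, but has not been established for your material. Count any time in drug-containing recovery buffer as exposure. Simply halving the dose for the full hour is not a known fix, since the separate roles of dose and time are unclear.
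3. Keep the other handling and the imaging identical. Compare treated and drug-free dots per cell separately for stem cells and differentiated cells.
4. If you also want to test dependence on translation, run the strong cycloheximide regimen and puromycin as separate experimental arms.
5. Wherever dots decline, measure your protein and RPL10A, and use a sucrose gradient to check whether your protein leaves the ribosomal fractions. Fewer dots might reflect departure from ribosomes, or a target that has become less abundant or less accessible. The images alone cannot distinguish these possibilities.

Use the short treatment for the main experiment if it agrees with the drug-free reference in both cell populations. If either population loses signal, recover and fix all your organoids without inhibitor.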